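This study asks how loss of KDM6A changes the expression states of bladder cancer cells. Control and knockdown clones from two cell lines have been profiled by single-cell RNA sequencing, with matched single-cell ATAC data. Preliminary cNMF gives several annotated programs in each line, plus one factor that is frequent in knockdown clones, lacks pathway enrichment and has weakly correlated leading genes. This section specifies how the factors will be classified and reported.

Test the unannotated factor as a possible axis of variability before discarding or naming it. NMF can combine cells that derepress different genes, so routine filtering could remove the main response, while a state label would imply a likeness the cells lack.

1. Within each line, factorize both arms jointly and normalize each cell's usages to total one. Establish whether the candidate increases with knockdown and whether baseline identity has its own factor.

2. Select each factor's 20 leading genes and the highest 5% of cells with nonzero usage. Over 200 samples of up to 100 cells, record median pairwise Pearson correlations between cells and between genes. Benchmark against a coherent program.

3. Recalculate gene correlations across equally sampled usage bins. Incoherence should persist in the highest bin.

4. In clones of 20 or more cells, measure dispersion as median distance to the clone centroid over 30 principal components. Relate it to median usage by Spearman correlation.

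5. For the primary test, independently permute each of 1,500 variable genes and the candidate's top 50 across cells. Refit 30 such shuffles at the original rank. Score all null factors for cell similarity and correlation with observed dispersion. Use P = (1 + null values at least as extreme)/(1 + null factors), testing for lower similarity and higher correlation.

6. Require the associations to persist after depth matching and among knockdown clones alone, because permutation does not exclude depth artifacts.

7. Correlate each factor's clone-level usage with median ATAC peak entropy across cells at well-detected regulatory peaks. A positive association specific to the candidate counts as independent support.

8. Judge replication between lines by these properties, without requiring shared genes.

Concordant results will earn the label "signature-poor axis of transcriptional variability," with high-usage cells reported as heterogeneous. A factor tracking quality will be classed as technical, and any other outcome as unresolved. Existing support concerns a single regulator in some pancreatic cancer lines, so either bladder line may fail these tests. No claim will be made that variability causes adaptation.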